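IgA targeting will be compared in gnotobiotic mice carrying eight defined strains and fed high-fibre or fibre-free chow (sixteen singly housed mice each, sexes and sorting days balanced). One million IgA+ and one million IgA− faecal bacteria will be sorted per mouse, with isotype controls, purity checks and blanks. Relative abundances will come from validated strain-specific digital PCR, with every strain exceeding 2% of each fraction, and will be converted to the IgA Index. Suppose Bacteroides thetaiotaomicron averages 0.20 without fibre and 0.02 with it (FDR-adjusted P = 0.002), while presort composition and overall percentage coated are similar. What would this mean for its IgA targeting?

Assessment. The IgA Index compares a strain's relative abundance in two sorted fractions, so it can move without any change in that strain's coating. If other strains lost IgA on fibre-free chow, B. thetaiotaomicron would occupy more of the positive fraction by default. That explanation, however, requires the overall percentage coated to fall. The index also depends on starting abundance, but presort composition is similar too. With both quantities steady, a higher index requires a larger share of this strain's cells to be coated.

The size of the implied change can be illustrated. For a strain making up 20% of a community that is 30% coated, indices of 0.02 and 0.20 correspond to roughly 31% and 44% of its cells carrying detectable IgA. Small imbalances between diets would not readily produce that gap. A steady total implies some compensating decline among the other seven strains, which could be just a few points each.

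Measurement error is another candidate, because logarithms magnify noise near zero. Here every strain exceeds 2% of a million sorted events, giving more than twenty thousand per fraction, measured by validated digital PCR. Blanks, isotype controls and purity checks address contamination, nonspecific staining and missorting. Single housing and balanced sexes and sorting days leave no evident grouping effect to imitate diet.

What remains concerns the meaning of targeting. Without fibre, this organism turns towards host mucus glycans and can alter its capsule and surface proteins. Greater coating could therefore reflect more bacterial antigen on display, more antibody against it, or both. Either route is a real increase in IgA binding, so the distinction affects the mechanism while leaving the comparison intact.

The result can be read with good confidence as greater IgA targeting of faecal B. thetaiotaomicron without fibre, moving from about the community average to preferential coating. No additional experiment is needed to support that conclusion.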